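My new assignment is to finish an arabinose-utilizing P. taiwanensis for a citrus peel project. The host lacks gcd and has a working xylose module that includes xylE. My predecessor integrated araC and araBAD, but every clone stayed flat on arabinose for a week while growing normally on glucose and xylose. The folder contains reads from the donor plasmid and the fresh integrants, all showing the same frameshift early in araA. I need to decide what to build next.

Mutations point to a harmful gene when they arise independently in cultures that have gained the ability to grow. That is why long, uneven lags would make me sequence the late growers before adding transport or strengthening promoters. In this host, E. coli araE can be such a gene, even with one copy and its own promoter, and araCBAD works well without it.

My frameshift was already in the donor plasmid, before any of these cells met arabinose, and the clones carrying it do not grow on that sugar. It is a cloning error that disables the pathway's first enzyme. The obvious repair is the right one.

I'll correct araA, sequence the whole cassette, and integrate it into the original xylose strain, keeping the native divergent promoter region. There is no reason to add other genes. Then I'll follow independent clones on arabinose and glucose, with the frameshifted strain as a control.

Other groups' results are not uniform, so I'll check that the minimal cassette suffices here by recording both the lag and the slope of ln(OD) against time.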